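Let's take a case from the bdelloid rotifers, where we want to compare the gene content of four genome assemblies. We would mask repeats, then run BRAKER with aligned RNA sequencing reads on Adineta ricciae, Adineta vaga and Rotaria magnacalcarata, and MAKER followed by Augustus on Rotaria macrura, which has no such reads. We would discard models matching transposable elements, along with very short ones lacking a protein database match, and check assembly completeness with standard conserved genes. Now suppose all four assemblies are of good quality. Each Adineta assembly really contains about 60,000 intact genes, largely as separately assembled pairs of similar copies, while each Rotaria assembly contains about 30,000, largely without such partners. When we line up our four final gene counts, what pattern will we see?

Your counts will measure the loci in each masked assembly that look enough like genes to earn a model and survive filtering. Two similar copies assembled separately are two loci, and these predictors do not merge them because they resemble each other.

The main worry is that prediction could overlook intact copies unevenly. In Adineta, reads may map ambiguously between partners, or one partner may be silent. However, BRAKER uses the reads to train and guide a predictor that also calls genes from sequence alone, so a poorly supported copy usually still gets a model. Masking is also unlikely to remove ordinary pairs, since repeat libraries mainly capture sequences with many copies. To erase the contrast, you would have to lose nearly one member of every pair. Conversely, to create a twofold contrast where none existed, you would have to miss half the genes in both Rotaria assemblies. Neither is plausible with good assemblies.

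Rotaria macrura is the least comparable, because it has a different pipeline and no RNA evidence. Missed, split or fused models could shift its total by perhaps 10–20%, as a rough estimate. But R. magnacalcarata shares the Adineta pipeline, so it gives you a comparison free of that difference. Leftover transposon models and spurious short genes could inflate any total, although your filters should keep these far below the 30,000 needed to close the gap. If the assemblies really had equal gene content, you would see four broadly similar counts, with R. macrura perhaps somewhat apart.

Expect a clear split by genus, with both Adineta counts near 60,000 and both Rotaria counts near 30,000, counting one transcript per locus. The conserved genes should be largely complete in all four, but duplicated much more often in Adineta. That roughly twofold difference reflects gene copies really present in the assemblies, and does not imply twice as many distinct kinds of gene.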